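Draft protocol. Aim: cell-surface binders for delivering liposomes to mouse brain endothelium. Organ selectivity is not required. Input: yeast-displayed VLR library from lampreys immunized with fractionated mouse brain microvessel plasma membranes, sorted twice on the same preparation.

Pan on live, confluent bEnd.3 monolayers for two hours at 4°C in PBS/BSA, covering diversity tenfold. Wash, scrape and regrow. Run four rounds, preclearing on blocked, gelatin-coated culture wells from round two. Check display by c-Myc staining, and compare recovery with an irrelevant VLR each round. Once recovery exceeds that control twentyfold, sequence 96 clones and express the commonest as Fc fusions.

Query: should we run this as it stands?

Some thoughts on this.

The mechanics look sound. Panning in the cold limits membrane turnover, tenfold coverage is reasonable for a presorted library, and c-Myc staining will reveal loss of display. Cultured bEnd.3 cells lose some brain features, but your earlier sorts on tissue favor antigens present in the animal. Sharing those antigens with other organs does not matter for your aim.

What else, though, is common to the immunogen and the monolayer? Brain microvessels are wrapped in basement membrane, and fractionation is unlikely to remove it completely. The lampreys therefore probably responded to matrix components, and sorting twice on the same preparation would have retained those binders. Meanwhile, bEnd.3 cells deposit their own matrix, including laminin and fibronectin. Confluence hides much of it, but small gaps and retraction during two cold hours in PBS can expose it. Yeast attached to this abundant, firmly anchored material should survive washing well, and scraping recovers them along with everything else.

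Would your controls catch that? Gelatin is denatured collagen and lacks most of these epitopes, so the preclear would remove few such clones. They would also beat an irrelevant VLR handsomely, because their binding is specific. Four rounds followed by choosing the commonest sequences could thus satisfy every criterion while yielding binders to material behind the endothelium, which circulating liposomes cannot reach across an intact barrier.

I would not run it unchanged. I think matrix binders are likely to be present and have a substantial chance of dominating, though I cannot predict their share. Replace the gelatin preclear with depletion on decellularized bEnd.3 matrix, starting in round one. Then, before choosing Fc fusions, test the distinct clones by microscopy on intact cells and bare matrix side by side, and advance those that bind the tops of cells and spare the matrix, even if they are rare.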